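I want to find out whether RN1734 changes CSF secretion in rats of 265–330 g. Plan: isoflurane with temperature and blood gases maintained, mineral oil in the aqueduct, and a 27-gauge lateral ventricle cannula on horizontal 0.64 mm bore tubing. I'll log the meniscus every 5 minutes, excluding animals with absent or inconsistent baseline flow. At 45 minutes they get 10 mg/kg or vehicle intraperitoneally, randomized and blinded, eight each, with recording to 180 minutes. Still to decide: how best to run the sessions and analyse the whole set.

Passive drainage could contribute to meniscus movement, but stored ventricular fluid amounts to only tens of microlitres. At roughly 1 µL/min, a session collects about 180 µL, so sustained flow must largely represent new fluid. Drainage should mainly affect the first readings and is unlikely to hide inhibition.

The oil could absorb a lipophilic drug, but its volume is trivial beside the whole animal. The cannula offers negligible resistance at this flow, and capillary pressure remains nearly constant in clean, uniform, horizontal tubing.

The vehicle is the remaining concern, since RN1734 needs a solubilizer and a large solvent load could alter secretion. A small, identical dose of a well-tolerated formulation in both groups handles this.

The design can proceed. Sessions should be randomized in drug and vehicle pairs, with the same operator, time of day and outlet height. The bore holds 0.322 µL/mm, so 1 µL/min moves the meniscus about 16 mm per reading, and roughly a metre of tubing is sufficient. Baseline exclusions should follow preset criteria before dosing, and oil and cannula placement should be checked afterwards while still blinded.

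For each rat, convert the slope of position against time into flow for a settled baseline, such as 15 to 45 minutes, and a prespecified treatment window, such as 75 to 180 minutes. Compare treatment-window flow between groups with baseline as a covariate, reporting the difference, its confidence interval and the full time courses. Lower flow than with vehicle would indicate that RN1734 reduces secretion.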